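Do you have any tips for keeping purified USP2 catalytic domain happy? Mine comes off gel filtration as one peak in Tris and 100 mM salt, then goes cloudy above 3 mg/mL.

My first move would be more salt. A single peak followed by clouding on concentration suggests a solubility limit in that buffer.

1. Try 300 mM NaCl with 5 to 10% glycerol to reduce self-association, and add both before concentrating.
2. Include 0.5 to 1 mM TCEP or 2 to 5 mM fresh DTT, since the cysteines can oxidise. Leave out EDTA to protect the structural zinc.
3. Concentrate in five-minute spins, mixing between them, because protein at the membrane gets far more concentrated than the bulk.
4. Check the pH cold and stay about a unit from your construct's pI. Tris rises roughly 0.6 units between room temperature and 4 °C, so HEPES at pH 7.5 is a useful alternative.

To choose quickly, concentrate small samples in 100, 300 and 500 mM salt, with and without glycerol. Leave them cold overnight, spin, and measure supernatant A280 and activity. Cloudiness that clears on adding salt points to reversible association. If nothing helps, try 50 mM each of arginine and glutamate, or keep a solubility tag on.

For assays or stripping ubiquitin chains, you can simply stop at 1 to 2 mg/mL, which is already about 25 to 50 µM. Spin it, flash-freeze single-use aliquots and store them at −80 °C.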